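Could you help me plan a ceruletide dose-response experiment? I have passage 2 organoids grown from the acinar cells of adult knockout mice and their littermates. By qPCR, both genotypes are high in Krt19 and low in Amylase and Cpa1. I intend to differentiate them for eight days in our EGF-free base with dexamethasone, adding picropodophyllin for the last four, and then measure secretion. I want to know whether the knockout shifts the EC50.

Change the drug schedule first, because your curves depend on cells having enough amylase to release. Dexamethasone and picropodophyllin both trigger redifferentiation, but after day 4 they hold back enzyme expression. Your plan has both present just when Amylase should climb.

Give 10 µM dexamethasone together with 0.2 µM picropodophyllin at the day 0 and day 2 feeds. Exchange the medium completely on days 4 and 6, leaving both out, and assay on day 8.

Pilot this in each genotype beside base alone and continuous treatment, collecting RNA on days 0, 4 and 8. Let Amylase and Cpa1 decide the schedule. Continuous treatment also lowers Krt19 and Mki67, so those markers could persuade you that immature cultures were ready.

Then run your ceruletide series with a vehicle control, express released amylase as a fraction of the total, and fit the rising part of the curve for each mouse. Report total amylase too, since recovery is partial and unequal maturation could resemble a secretion defect. Keep passages matched, because recovery weakens with passaging.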